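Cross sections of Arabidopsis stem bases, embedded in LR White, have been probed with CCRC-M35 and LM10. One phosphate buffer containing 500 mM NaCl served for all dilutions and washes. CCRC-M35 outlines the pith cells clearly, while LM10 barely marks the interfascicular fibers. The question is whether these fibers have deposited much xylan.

Fluorescence depends on accessible epitope, the fraction still holding primary antibody, and detection by the secondary. Dimness therefore implies scarce epitope only if retention and detection are sound. At 500 mM NaCl, mouse CCRC antibodies work, but rat LM and JIM antibodies can be unreliable, probably because binding weakens. Bound primary sits in buffer throughout the washes and secondary incubation, so use 100 mM NaCl for both with LM10. Before blaming fibers or secondary, compare adjacent sections at both concentrations and equal exposure, including positive and no-primary controls. Recovered specific signal implicates salt.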